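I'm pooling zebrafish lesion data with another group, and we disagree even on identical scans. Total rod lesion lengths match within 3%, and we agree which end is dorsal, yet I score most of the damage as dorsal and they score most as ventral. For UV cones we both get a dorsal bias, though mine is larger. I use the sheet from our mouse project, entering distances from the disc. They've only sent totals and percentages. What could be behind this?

Most likely you're dividing dorsal from ventral at different places. Your mouse sheet splits at the disc, whereas they may split at the midpoint of the retinal arc or scan. The zebrafish disc lies ventral to the retina's geometric centre, so damage between those landmarks would be dorsal for you and ventral for them.

That fits both results. A central rod lesion could switch sides without changing length, while a broader, more dorsal UV cone lesion would stay dorsal for both groups, with a larger bias in yours. Their totals can't prove it, though.

The quickest test is to take three or four shared scans, find the halfway point along the retina from margin to margin, and rescore from there. If the margins aren't visible, try the image centre in case they used that. Reproducing their percentages for both cell types would largely settle it. Also ask for one scan with their dividing line and lesion ends marked, plus their formula.

If that doesn't explain it, check these:

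- You may use different denominators. Dorsal share of the total lesion differs from percentage of dorsal retina damaged, and with a split at the disc, the shorter ventral side scores higher for the same lesion length. Recalculate both ways.
- One sheet may mishandle lesions crossing the boundary, for example by assigning the whole length to one side. Enter a dummy lesion extending 300 µm dorsal and 100 µm ventral to the origin, which should return 75% dorsal.

For pooling, have both groups record lesion endpoints and, where visible, both retinal margins as signed distances from the disc along the same layer. You can then calculate either convention from one sheet. I'd split at the arc midpoint and give each cell type's extent as a percentage of each half. Shift the midpoint by your tracing error and recalculate, since a narrow lesion's ratio is sensitive to its placement. For partial scans the disc is reproducible, but report those separately as dorsal or ventral to the disc. Until then, pool only total lengths, and plot damage against position, since the rod lesion may be best described as central.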